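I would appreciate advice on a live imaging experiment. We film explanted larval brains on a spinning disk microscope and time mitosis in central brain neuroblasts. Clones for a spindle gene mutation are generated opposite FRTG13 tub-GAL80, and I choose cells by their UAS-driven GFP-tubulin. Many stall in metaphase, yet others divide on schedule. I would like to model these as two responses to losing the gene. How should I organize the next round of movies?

Arrange things so that every filmed cell gets a genotype. Your punctual cells may still carry a wild-type allele, because these neuroblasts can turn tub-GAL80 off without recombination and keep it off through later divisions. Longer movies would not expose this, and a second UAS reporter would light up in those cells too.

1. Put a red nuclear marker with its own ubiquitous promoter on the GAL80 arm, distal to the FRT. True mutant clones lose it, even if some spindle protein persists.
2. Take a red stack during interphase before each movie, and have someone who has not seen the timings classify the cells.
3. Keep to one copy of GAL4, since two increase the background.
4. Raise unshocked siblings under identical conditions and count their neuroblast clones per lobe, including blank lobes. Divide by the induced value to estimate the share of false clones.
5. Analyze timing in all marker-negative cells, however fast they divide, and state how many cells retained the marker.

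If the on-schedule share is near the background share, every real mutant may be stalling. Fit two responses only if both remain among verified mutants.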